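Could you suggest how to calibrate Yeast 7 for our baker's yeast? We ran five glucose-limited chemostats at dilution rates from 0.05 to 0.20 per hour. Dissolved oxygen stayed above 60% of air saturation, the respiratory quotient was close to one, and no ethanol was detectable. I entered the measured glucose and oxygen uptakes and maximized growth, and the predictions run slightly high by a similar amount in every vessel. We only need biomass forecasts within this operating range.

The usual first move is to fit ATP maintenance, and here that is the right one.

It would be premature if the excess appeared only at high glucose-to-oxygen uptake ratios. There, Yeast 7 can inflate growth through a loop involving the mitochondrial aspartate transport reaction r_1117, which maintenance tuning cannot repair. Your cultures, however, all respire their glucose with oxygen to spare, and your forecasts will stay in that range. A small, steady offset under a single limiting nutrient is consistent with an underestimated maintenance demand.

Keep glucose exchange (r_1714) and oxygen exchange (r_1992) constrained by your measurements, with uptake negative. Raise the non-growth ATP demand in small steps, maximizing growth for all five vessels each time. Choose the single value that minimizes the summed squared differences between predicted growth and dilution rate.

Then check that predicted against measured growth has a slope near one and that the residuals scatter around zero, since correlation would not reveal an offset. Report the fitted value with the operating range it covers.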